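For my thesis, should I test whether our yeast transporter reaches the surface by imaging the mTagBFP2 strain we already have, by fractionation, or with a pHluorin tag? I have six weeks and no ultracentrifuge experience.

I'd use imaging, but retag the transporter with GFP first, which takes about two weeks. In yeast, mTagBFP2 fusions to internal proteins can show spurious plasma membrane signal on some days, so a blue rim alone can't establish surface delivery. Fractionation would eat much of your six weeks, and separating plasma membrane from ER cleanly is hard even with experience.

Order tagging primers now, keeping the promoter, linker, terminus and copy number unchanged. Meanwhile, practice on the blue strain.

Grow cells to an OD600 of about 0.5 in low-fluorescence synthetic medium, under conditions that induce the transporter. Mount them on concanavalin A-coated glass and image the middle plane with a 100x oil objective, exciting GFP at 488 nm and blue at 405 nm. Include untagged cells at identical settings, because blue autofluorescence is substantial. Compare both strains on three separate days, and trust a rim that reproduces with GFP.

The other trap is cortical ER, which lies too close to the plasma membrane to resolve reliably, so add a red HDEL marker and compare patterns:

- A GFP rim without a nuclear ring, continuing across gaps in the ER, supports surface delivery.
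- A broken rim with a nuclear ring suggests ER retention.
- A filled vacuole suggests turnover. Many transporters are internalized when substrate is plentiful, so try withholding it.

Check that the fusion works by growth or uptake, which is also independent evidence that it reaches the surface.

Switch to mNeonGreen if GFP is too dim. Choose pHluorin only if you need to prove surface exposure and can tag an extracellular site, since a cytosolic tag won't report that directly.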